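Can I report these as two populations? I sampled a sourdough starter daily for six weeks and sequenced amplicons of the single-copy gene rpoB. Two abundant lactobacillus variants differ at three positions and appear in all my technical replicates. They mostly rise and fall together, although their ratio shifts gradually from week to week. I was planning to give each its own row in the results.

Yes, give each its own row. Doubt arises with markers such as 16S, where one cell can hold several differing copies. There, even a slowly shifting ratio can come from strains that carry both variants in unequal proportions, so you would classify the sequences and look for them together in whole genomes before splitting.

Your marker occurs once per genome, so two real alleles represent two lineages. No search for shared genomes is needed. Plot them separately, bearing in mind that their similar curves may simply reflect the feeding schedule.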